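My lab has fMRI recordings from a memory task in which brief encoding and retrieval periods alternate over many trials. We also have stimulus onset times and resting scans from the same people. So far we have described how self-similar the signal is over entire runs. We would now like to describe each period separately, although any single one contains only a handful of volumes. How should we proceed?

A hasty report would say that encoding and retrieval are both more persistent than the task overall, and almost like rest. That mistakes processing for cognition. You need to join segments to get enough points, and doing so generally raises the task's Hurst exponent, H, sometimes by a few tenths, towards that of segmented rest. Build your comparisons around similarly processed data.

1. In each region, extract equally long segments from every onset of a phase and join them in order. Dozens of trials will give a few hundred points.
2. Divide rest into segments of that duration, shuffle them and match the total length. This is your baseline.
3. Apply detrended fluctuation analysis. Demean each series, sum it cumulatively, subtract a quadratic fit within windows of size s and calculate the root-mean-square residual F(s).
4. Average F(s) over sessions for each region and condition. Fit H as the slope of log F against log s, choosing small scales that are straight in every condition.
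5. Compare the phases with each other and with segmented rest, one region at a time. Substantial local differences can vanish in a global mean.
6. Shuffle individual time points and confirm that H falls near 0.5. Shuffling whole segments may leave it high. Check that the spectral exponent roughly follows β = 2H − 1, allowing for distortion by nonstationarity.

The cause of the rise is unsettled, and two sensible but untested controls may help. Refit intact runs over your chosen scales to see what the fitting range contributes. Also cut rest at the task's actual timings, which preserves order and gaps.

Measure the rise yourself, since it may be absent in strongly engaged regions, long blocks or other timings. Your exponents compare short-scale structure, including any neighbouring events caught in the segments. They cannot demonstrate long-range memory inside one brief phase.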